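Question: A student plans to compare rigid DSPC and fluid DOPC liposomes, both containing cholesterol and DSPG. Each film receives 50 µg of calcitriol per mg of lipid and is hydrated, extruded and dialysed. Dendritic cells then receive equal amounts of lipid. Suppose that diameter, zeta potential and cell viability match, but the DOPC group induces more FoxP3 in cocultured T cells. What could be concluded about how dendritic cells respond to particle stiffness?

Model answer: Unequal toxicity is the obvious rival explanation, but the matching viability argues against it. The deeper difficulty is that the variable under test is already acting during manufacture. Changing a carrier's material can change how much cargo survives purification, so identical inputs need not produce identical doses.

In this design, the close packing that makes DSPC stiff probably also keeps calcitriol out of the membrane. Equal lipid therefore brings less drug to the DSPC group, and an ordinary dose response could be mistaken for cells sensing mechanics. Nothing about their response to stiffness follows.

The size of the imbalance has to be known from measurement. Cholesterol-containing DSPC liposomes end up with about 2% of the added calcitriol and DOPC liposomes with about 60%, whether anionic or cationic. Neither diameter nor zeta potential reveals this thirtyfold gap. The student should determine drug and lipid in both finished preparations by reversed-phase chromatography, and compare them at a measured calcitriol dose that DSPC can reach, about 1 µM at most. Empty DOPC vesicles can equalise total lipid. If the real aim is FoxP3 induction, which needs about 2.5 µM, the student should use DOPC.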